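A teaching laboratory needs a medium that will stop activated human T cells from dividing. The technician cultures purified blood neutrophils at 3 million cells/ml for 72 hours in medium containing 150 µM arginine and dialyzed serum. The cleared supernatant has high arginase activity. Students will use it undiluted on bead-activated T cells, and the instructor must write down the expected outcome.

Expect strong suppression. Arginase activity misleads when neutrophil supernatants are collected within about a day, because a small stimulatory factor appears in minutes, whereas arginine depletion needs roughly two to three days to dominate. Such early harvests can boost proliferation despite abundant enzyme. This batch was conditioned for three days at ample density, so depletion has had time to take over. Use it as planned, dividing proliferation by that of the same donor's activated cells in unconditioned medium. Confirm the cause by adding 1 mM arginine, which may lift proliferation above control.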